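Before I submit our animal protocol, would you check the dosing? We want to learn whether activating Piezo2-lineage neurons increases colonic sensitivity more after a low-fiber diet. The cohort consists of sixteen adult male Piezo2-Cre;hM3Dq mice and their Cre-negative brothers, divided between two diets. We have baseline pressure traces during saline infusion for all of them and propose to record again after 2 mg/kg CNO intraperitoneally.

Your dosing is reasonable. The serious hazard with this cross arises in females, which suffer dyspnea or death at doses males tolerate, and for which neither dose reduction nor intrathecal injection has provided a usable window. They require receptor expression confined to colonic afferents. Every animal in your cohort is male, and 2 mg/kg lies within the tolerated range of 1–3 mg/kg, so proceed with the mice you have.

Take a fresh baseline on the test day, inject CNO, and record within one to two hours, keeping the delay and infusion rate consistent. Give the Cre-negative brothers the same dose to reveal any effects of CNO that are independent of the receptor. Balance testing order across diets, carry out routine welfare checks, and score the traces blind.

Calculate each mouse's change in pressure amplitude, then test the diet-by-genotype interaction on those changes. That tells you whether diet alters the effect of activation. Describe the result as applying to males and to the Piezo2 lineage as a whole, as your question intends.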